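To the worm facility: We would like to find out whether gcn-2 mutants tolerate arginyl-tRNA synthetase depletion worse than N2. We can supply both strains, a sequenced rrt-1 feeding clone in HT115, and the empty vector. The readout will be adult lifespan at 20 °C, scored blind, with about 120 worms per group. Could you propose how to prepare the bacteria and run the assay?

Reply: Because your knockdown is itself the stress, its strength needs choosing as carefully as a drug dose. An animal's defences can probably cushion a partial shortage of something indispensable, but not its near absence. Past that point, having the defence makes little difference to survival.

Our routine induction with 1 mM IPTG is designed for maximal silencing. With rrt-1, it kills N2 about as fast as gcn-2 mutants, so we would send you overlapping curves that wrongly suggested the gene does nothing.

We therefore propose titrating for partial knockdown. We will grow the clones overnight in LB with 50 µg/mL ampicillin and 10 µg/mL tetracycline, subculture with ampicillin alone, and pilot 0.1, 0.25 and 1 mM IPTG on N2. Induction will be fixed at three hours, with equal bacterial densities, and feeding will begin at late L4. Plate IPTG needs its own calibration, but we will start by matching it to each culture, since 1 mM plates could restore strong silencing.

We will pick the dose that shortens N2 lifespan by about 15–20%, with 0.25 mM the likeliest candidate. Both strains will then go on RNAi and identically induced empty vector, at that dose and a neighbouring one. You will receive a log-rank comparison of the treated strains and each strain's fractional loss of lifespan.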